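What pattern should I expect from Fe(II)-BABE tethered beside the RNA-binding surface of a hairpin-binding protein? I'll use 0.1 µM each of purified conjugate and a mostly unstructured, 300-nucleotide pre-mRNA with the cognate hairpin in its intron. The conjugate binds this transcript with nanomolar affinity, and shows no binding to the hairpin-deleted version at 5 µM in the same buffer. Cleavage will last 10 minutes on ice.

Best answer: A long, bare target can produce a messy map when the probe also sticks at lots of lesser sites. Splicing regulators with loose specificity have this trouble on pre-mRNA. For them, roughly 9% nuclear extract and a tenfold excess of conjugate can help, probably through competition for those sites.

That problem requires a protein able to bind the rest of the transcript at the working concentration. Yours doesn't do so even at fifty times your dose, so competitors would have essentially nothing to displace.

Go ahead with purified components and the usual mock-conjugated cysteine-free control. Expect one or a few clusters of enhanced cuts in or beside the hairpin, wherever the backbone passes close to the iron, with most other bands near control levels.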